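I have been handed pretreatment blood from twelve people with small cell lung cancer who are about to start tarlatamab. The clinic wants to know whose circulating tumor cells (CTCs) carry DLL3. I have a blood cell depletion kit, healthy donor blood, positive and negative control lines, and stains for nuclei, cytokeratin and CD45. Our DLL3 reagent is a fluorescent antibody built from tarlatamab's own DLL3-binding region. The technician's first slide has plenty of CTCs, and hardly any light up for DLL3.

Before I score that slide, I should ask whether the drug could bind something my stain cannot see. That can happen when the diagnostic antibody recognizes DLL3's cytoplasmic tail. Altered splicing may change the tail while sparing the extracellular site that tarlatamab uses, and control lines would say nothing about it. The evidence is thin, but with a tail antibody I would stain the extracellular domain and sequence the transcript before calling the target missing.

My reagent, however, uses the drug's own binding region. A change confined to the tail cannot remove its epitope, so I can score these samples in the ordinary way.

1. I will confirm that the antibody separates the control lines under our fixation conditions, because fixation can damage even the right epitope.
2. I will enrich by depleting blood cells, which avoids selecting only tumor cells with epithelial markers.
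3. I will process donor blood identically and set the background threshold before scoring patients.
4. I will count nucleated, CD45-negative cells that carry cytokeratin, DLL3 or both. The DLL3-only cells matter, since requiring cytokeratin could discard most of the positives.
5. I will calculate 100 × DLL3-positive CTCs / all CTCs for each patient and give both counts beside the percentage.
6. I will treat 25% as a provisional dividing line between low and high. It needs revalidating with this antibody before anyone relies on it.

If the controls pass and the full count agrees with the first look, I will report that slide as "DLL3-low in the sampled CTCs." I have no reason to hold it for a second antibody or a splicing analysis. The usual limits go in the report: expression could lie below detection, unsampled tumor sites could differ, and the stain alone should not exclude anyone from treatment.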